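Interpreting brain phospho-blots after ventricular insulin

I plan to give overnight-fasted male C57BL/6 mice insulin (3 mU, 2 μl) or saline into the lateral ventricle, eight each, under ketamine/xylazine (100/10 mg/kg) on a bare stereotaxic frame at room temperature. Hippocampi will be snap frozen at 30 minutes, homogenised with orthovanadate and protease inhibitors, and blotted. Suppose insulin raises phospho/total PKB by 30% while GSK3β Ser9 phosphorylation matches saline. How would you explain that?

Both groups receive the same anaesthetic, but its effect cancels only if it leaves room for insulin to act. Ketamine raises brain GSK3β Ser9 phosphorylation, and an anaesthetised mouse on an unheated frame can cool by several degrees in 30 minutes. Cooling also strongly raises Ser9 phosphorylation, partly by slowing phosphatases. The saline group is therefore unlikely to represent a resting, fasted baseline. These effects could readily exceed anything produced by a 30% rise in phospho-PKB, pushing Ser9 towards a plateau while PKB retains some room to respond.

Extraction introduces another error that need not cancel. Orthovanadate mainly inhibits tyrosine phosphatases, leaving the relevant sites on both kinases poorly protected after thawing. Equal fractional losses would preserve the group ratio, but decay towards background would compress it. The surviving PKB difference argues against wholesale loss, making this a secondary suspect unless the Ser9 bands are faint.

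The likeliest explanation is that insulin did signal to PKB, while anaesthesia and hypothermia had already raised Ser9 phosphorylation in both groups and masked the increment. The result does not establish that PKB is uncoupled from GSK3β. Insulin should preferably be given to awake, habituated mice through implanted cannulae. Failing that, core temperature should be held at 37 °C, although ketamine's direct effect will remain. Fluoride and β-glycerophosphate or microcystin belong in the buffer, and an unanaesthetised control should show whether Ser9 phosphorylation in the saline group was already elevated.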